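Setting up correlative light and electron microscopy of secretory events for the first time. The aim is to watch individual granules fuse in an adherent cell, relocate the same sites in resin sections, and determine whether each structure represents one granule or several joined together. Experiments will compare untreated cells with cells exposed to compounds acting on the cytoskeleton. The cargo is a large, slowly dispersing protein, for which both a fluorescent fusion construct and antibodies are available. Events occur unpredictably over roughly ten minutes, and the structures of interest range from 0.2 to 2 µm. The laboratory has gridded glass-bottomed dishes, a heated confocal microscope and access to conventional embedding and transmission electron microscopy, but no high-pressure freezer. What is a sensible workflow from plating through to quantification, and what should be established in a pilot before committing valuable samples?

I'd image the fluorescent cargo live, fix on the microscope and flat-embed for serial sections. Chemical fixation is adequate for this question. Keep antibodies out of the live medium, because cross-linking a slowly dispersing cargo can trap it and create the joined structures you want to count. With von Willebrand factor, this can show up mainly when actin is also disrupted, so a normal antibody-only control doesn't make it safe. If you need surface labelling, do it after fixation without permeabilising.

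Plate sparsely enough to read the grid, and choose modest expressers 24 to 48 hours after transfection. Record brightfield maps at low and high magnification, apply compound or matched vehicle, and stimulate at 37°C. Image at one or two frames per second, ideally with a membrane-impermeant dye to report pore opening. At a set time, add an equal volume of warm double-strength fixative to give 2% formaldehyde and 2% glutaraldehyde. Keep recording so that you know each event's age at fixation, and take a z-stack promptly, before autofluorescence builds.

After 30 to 60 minutes, postfix in 1% osmium with 1.5% ferrocyanide, stain with tannic acid or uranyl acetate, dehydrate in ethanol and embed in epoxy. Avoid propylene oxide, which attacks the dish. Remove the glass, trim to the grid imprint and collect 70 nm serial sections on filmed slot grids. Start with the very first section, since thin cells disappear quickly. Align the images using the cell outline, nucleus and mitochondria or fiducial beads.

Call a structure joined only when you can follow a continuous lumen, using tomography of 200 to 300 nm sections where necks are too small to resolve. Expect the movies to show fewer joined structures than EM, because emptied granules lose their fluorescence. Score blind, report lost and ambiguous sites, and use at least three independent experiments as your replicates.

In the pilot, take three or four expendable dishes all the way through. Establish the relocation rate, how long structures survive after fusion, whether fixation itself triggers events, and compound doses that leave cells attached. Compare untransfected cells too, as tagging can alter granules. If correlation yields too few events, count structures in ordinary serial EM and use the correlated examples to interpret them.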